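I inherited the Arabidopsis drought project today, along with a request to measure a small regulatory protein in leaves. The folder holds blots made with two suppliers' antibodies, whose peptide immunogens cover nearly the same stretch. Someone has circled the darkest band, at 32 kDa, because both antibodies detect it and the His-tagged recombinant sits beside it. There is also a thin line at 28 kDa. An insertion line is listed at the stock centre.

What does that circle rest on? Nearly identical peptides can yield antibodies with the same cross-reaction, and a tag can hold a protein back more than its weight suggests. Darkness may just mean an abundant off-target, so the thin line stays in contention.

I need an antibody to a distant stretch and an untagged reference expressed in leaves. I will order the insertion line, check that it really lacks the transcript, and blot it against equally loaded wild type. Whichever band disappears with every antibody and matches the untagged reference gets my circle.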